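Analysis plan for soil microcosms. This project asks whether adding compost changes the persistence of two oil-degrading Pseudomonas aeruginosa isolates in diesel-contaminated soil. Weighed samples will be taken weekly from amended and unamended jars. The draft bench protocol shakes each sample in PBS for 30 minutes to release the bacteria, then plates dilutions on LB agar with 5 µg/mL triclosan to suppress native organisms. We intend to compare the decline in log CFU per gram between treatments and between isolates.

Each count arises from two events: a cell is released into the extraction liquid, and it then forms a colony on selective agar. The first can affect the second. P. aeruginosa that has spent about 30 minutes in PBS may stay alive yet grow poorly on LB-triclosan, despite its usual resistance. The shortfall depends on strain and apparently on how densely cells are plated. As populations decline, the draft protocol could therefore bias slopes as well as levels, and no constant would correct it.

We will amend it as follows.

1. PBS extracts will be plated on triclosan-free Vogel–Bonner minimal (VBM) agar, which selects by metabolism and recovers buffer-exposed cells. This is the principal change.
2. Before sampling, three independent cultures of each isolate will be processed in both PBS and LB with the real timing and temperature. Each will go on plain LB, VBM and LB-triclosan. We will require a selective-to-plain count ratio close to one for the combination we use.
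3. Uninoculated soil, with and without compost, will be plated to assess background. Other soil bacteria, including native pseudomonads, may grow on either selective agar.
4. Each weighed sample will be extracted in a recorded volume, diluted serially by adding 20 µL to 180 µL, and plated at several dilutions.
5. Series that do not fall about tenfold per step will be repeated on VBM.
6. CFU/g will equal colonies × dilution factor × extract mL ÷ (plated mL × soil grams). We will fit the log values against time.

If VBM admits too much background, we will test triclosan plates with LB broth used for all extraction and dilution, keeping samples cool and handling brief. Saline will not be assumed safe, because the mechanism is unknown. These recommendations come from one laboratory and have not been established for soil, so steps 2 and 3 must pass before the time course begins.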